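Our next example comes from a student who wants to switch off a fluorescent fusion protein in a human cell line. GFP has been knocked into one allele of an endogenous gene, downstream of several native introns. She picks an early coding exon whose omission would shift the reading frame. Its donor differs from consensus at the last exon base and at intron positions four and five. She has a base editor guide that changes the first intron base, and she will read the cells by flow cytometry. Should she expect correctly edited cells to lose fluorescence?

Yes, she should, and the single edit is a sensible design.

You may remember that a donor can survive one such change. That happens in transfected reporters whose donors have consensus bases on both sides. Those flanks probably keep U1 paired, and with many plasmid copies, even inefficient splicing can make a cell positive. In that setting you need two hits to get darkness.

Now look at what she has. Her GFP comes from one chromosomal copy, and the donor already matches consensus poorly on either side. Neither source of support is present, so the ordinary expectation holds: changing the first intron base should severely disrupt normal splicing.

She therefore proceeds in the usual way. She edits the cells alongside a nontargeting control, waits for existing protein to turn over, and compares their fluorescence with that of untagged cells. She sequences the tagged allele to confirm the edit. Finally, as for any splice site knockout, she checks the RNA, because a nearby cryptic donor can sometimes preserve the reading frame.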